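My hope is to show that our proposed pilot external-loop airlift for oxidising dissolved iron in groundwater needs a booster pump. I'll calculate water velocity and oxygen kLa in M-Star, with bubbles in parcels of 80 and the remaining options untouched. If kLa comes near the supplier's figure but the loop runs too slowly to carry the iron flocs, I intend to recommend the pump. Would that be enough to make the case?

It wouldn't, because my settings could create the very sluggishness I'm looking for. M-Star scales a parcel's force by its bubble count to the power of the third-law coupling exponent, 0.5 unless I change it. My 80 bubbles would lift like nine. Even parcels of 50 cost a pilot loop about half its speed relative to individual tracking, and bigger ones cost more. Matching the supplier's kLa is no defence, as kLa shifts far less than velocity does.

So I need a second run that differs only in having the exponent at 1. A distinctly faster loop would tell me the default was restricting it. At this scale and parcel size, I expect essentially the individually tracked velocity, with kLa somewhat low.

I'll check the two quantities separately against single-bubble tracking, in a reduced model if need be. I'll also ask the supplier for measured loop speeds, which are the better judge of which setting is realistic. I'll recommend the pump only if the checked model still runs too slowly.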